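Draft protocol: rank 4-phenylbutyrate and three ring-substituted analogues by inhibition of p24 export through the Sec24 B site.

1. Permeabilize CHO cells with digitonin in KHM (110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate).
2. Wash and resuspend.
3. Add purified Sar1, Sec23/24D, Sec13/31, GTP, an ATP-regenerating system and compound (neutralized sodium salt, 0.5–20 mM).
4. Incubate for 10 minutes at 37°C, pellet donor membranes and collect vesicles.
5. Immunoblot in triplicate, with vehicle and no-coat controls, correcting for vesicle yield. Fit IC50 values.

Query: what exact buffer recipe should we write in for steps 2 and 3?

The default would be to carry KHM through, since it supports COPII budding well. I first ask whether the permeabilized cells could change the conditions during the reaction. They consume ATP and might metabolize the compounds, but washing removes most cytosol and cofactors, ATP is regenerated, and ten minutes is short. Neutralized stocks limit pH shifts, and the yield correction helps separate cargo exclusion from general loss of budding.

Then I consider what the buffer does to the binding site. The B site uses basic residues to recognize a carboxylate on cargo, and phenylbutyrate competes by presenting its own carboxylate with a hydrophobic group. KHM contains 114 mM acetate, another small carboxylate, at about six to over two hundred times the inhibitor concentration. Acetate should bind far more weakly, but at that excess it could occupy an appreciable share of the sites.

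With simple competition, all four IC50 values would shift similarly and their order would survive. However, acetate could also reduce baseline p24 packaging and push weak analogues beyond the 20 mM limit, leaving curves that cannot be ranked. Vehicle controls would not expose this because they contain the same acetate. I'm inferring this risk from the chemistry and am unsure of its size, but it is cheap to avoid. Glutamate would reintroduce carboxylates, so I prefer chloride.

For steps 2 and 3, I would write 110 mM KCl, 20 mM HEPES adjusted to pH 7.2 with KOH, and 2 mM MgCl2, washing twice and supplying the proteins in the same buffer. In step 3, add NaCl so that compound plus NaCl always totals 20 mM, including in the vehicle. Since chloride may reduce budding efficiency, confirm clear coat-dependent p24 release in this buffer before running the titrations.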